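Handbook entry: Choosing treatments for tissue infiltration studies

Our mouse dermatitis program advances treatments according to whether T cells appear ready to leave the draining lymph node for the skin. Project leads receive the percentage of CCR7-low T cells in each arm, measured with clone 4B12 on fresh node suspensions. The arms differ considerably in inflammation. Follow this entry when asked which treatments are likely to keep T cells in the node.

1. Withhold rankings based on direct staining. Bound CCL19 can block 4B12, making cells under strong retention signals look ready to leave.
2. Check for blocking with CCL19-loaded cells on ice, because experience varies between laboratories.
3. Before staining, give paired aliquots from every animal a mock wash or ice-cold 0.2 M acetic acid with 0.5 M NaCl to dislodge ligand. Pilot 15–60 seconds, neutralizing promptly and washing twice to limit damage.
4. Compare both readings, since recovered staining suggests occupied receptors.
5. Count node and skin T cells before ranking, because occupancy cannot prove retention.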